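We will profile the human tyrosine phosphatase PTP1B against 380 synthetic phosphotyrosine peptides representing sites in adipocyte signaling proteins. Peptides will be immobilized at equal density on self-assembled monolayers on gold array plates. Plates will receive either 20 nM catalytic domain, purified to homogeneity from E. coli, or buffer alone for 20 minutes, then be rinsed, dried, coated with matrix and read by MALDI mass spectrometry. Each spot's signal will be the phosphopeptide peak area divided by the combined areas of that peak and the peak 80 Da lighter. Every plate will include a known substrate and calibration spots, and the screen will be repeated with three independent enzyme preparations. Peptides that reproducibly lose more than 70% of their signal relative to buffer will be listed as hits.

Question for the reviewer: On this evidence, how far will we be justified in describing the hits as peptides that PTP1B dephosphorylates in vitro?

A loss of 80 Da corresponds to removal of the phosphate from an otherwise intact peptide, so this assay observes the reaction product itself. The question is whether anything besides PTP1B catalysis could make that product more prominent on the enzyme plates.

Phosphopeptides can shed phosphate in the mass spectrometer, but each sequence should do so to a similar extent on the buffer plate, which also shares the incubation, rinsing and drying. Uneven matrix or loss of material from the monolayer would mostly affect both peaks together and cancel in the ratio. Protein left on the treated plates might suppress ionization, but it is hard to see how the residue of a rinsed 20 nM solution could turn a predominantly phosphorylated spectrum into a predominantly dephosphorylated one. Proteolysis would give fragments of other masses.

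The treated plates also receive whatever accompanies the enzyme from E. coli, and a bacterial phosphatase would produce the same mass shift. Three preparations would not alone exclude a contaminant that copurifies consistently. However, in homogeneous protein diluted to 20 nM, it would be present only in traces and would have to convert most of a spot in 20 minutes, alongside a large excess of a very efficient tyrosine phosphatase. I consider that remote.

The two peptide forms may ionize with different efficiencies, so a 70% fall in signal need not mean exactly 70% conversion. That could move a borderline peptide across the threshold, but it would not create product where there was none. The known substrate and calibration spots should expose a failed plate.

The proposed wording is also suitably limited. It concerns peptides in vitro, and the methods make clear that these are immobilized and that the enzyme is the catalytic domain. It does not imply that the parent proteins are substrates in adipocytes, or that peptides missing the threshold are resistant.

I am confident that you will be justified in describing the hits as peptides that PTP1B dephosphorylates in vitro, and I recommend proceeding as designed.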